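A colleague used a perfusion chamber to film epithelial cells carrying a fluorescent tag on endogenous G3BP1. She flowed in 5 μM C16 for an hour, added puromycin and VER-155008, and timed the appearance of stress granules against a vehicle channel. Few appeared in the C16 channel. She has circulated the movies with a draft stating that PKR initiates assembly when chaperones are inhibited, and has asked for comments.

Measure HuR localization in matched chambers before assigning this effect to PKR. Fix after C16 alone and after C16 with stress, then express each cell's mean nuclear HuR as a ratio to its mean cytoplasmic HuR. A decrease from vehicle marks redistribution that the G3BP1 movies cannot reveal.

An hour at 5 μM can largely prevent granules without weakening eIF2α phosphorylation. This happens even with arsenite, which mainly engages HRI, so a stressor's kinase is a poor guide to the inhibitor's effect. As with actinomycin D, suppression comes with HuR and TIA-1 entering the cytoplasm, possibly buffering free mRNA.

She should also stain endogenous YB-1 and phospho-eIF2α, and plot granule signal against the HuR ratio over several doses and exposure times. Perfusion makes washout easy. She can stop C16, maintain the stressors, and fix chambers over the next hour to see whether granules and nuclear HuR recover together.

Joint recovery would remain correlative, and the supporting evidence involves just one cell line. The sentence about PKR should wait for genetic depletion.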